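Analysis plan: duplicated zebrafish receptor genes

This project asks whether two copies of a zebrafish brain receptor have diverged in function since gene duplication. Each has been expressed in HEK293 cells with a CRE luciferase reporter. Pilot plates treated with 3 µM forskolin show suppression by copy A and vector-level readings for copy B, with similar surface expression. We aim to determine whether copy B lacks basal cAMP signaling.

The pilot will be recorded as no net change for copy B. A receptor that activates Gs alongside Gi could give the same reading as a silent one, with a very different evolutionary meaning.

The primary analysis will compare DNA titrations at zero, submaximal and high forskolin, provisionally 0, 5 and 50 µM pending calibration of each line. Fold response will equal receptor luminescence divided by vector luminescence for the same line, total DNA and treatment. Values crossing from above one to below one as forskolin increases will suggest dual coupling.

Pathways will then be separated at submaximal forskolin. An upward shift under pertussis toxin will support Gi/o, with a dose-dependent rise above one indicating Gs. Suppression appearing in Gαs/olf knockouts, relative to the parental result, will support Gi. We will check the knockouts' forskolin window, validate both interventions with constitutive reference receptors, and confirm coupling by a falling acceptor/donor ratio in dissociation BRET.

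Copy B will be scored as lacking detectable constitutive Gs or Gi activity only if all conditions are flat and controls pass. These assays cannot establish coupling in fish tissue.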